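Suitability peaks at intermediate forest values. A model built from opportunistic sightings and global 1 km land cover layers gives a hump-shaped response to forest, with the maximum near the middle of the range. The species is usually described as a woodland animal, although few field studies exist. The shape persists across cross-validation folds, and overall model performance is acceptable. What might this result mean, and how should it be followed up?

My best bet is that the hump partly reflects where people see the animal, since opportunistic sightings accumulate where woodland meets roads, paths and open ground. A real preference for mixed landscapes is also plausible. Stability across folds cannot separate these, because every fold shares the same biases.

These are the explanations I would test, in order:

- Recording may be biased against deep forest. Refit using records of similarly reported species as the background, or add distance to roads and hold it constant when predicting. If the curve now rises or levels off, effort was probably responsible, although poorer visibility in forest can remain even after this correction.
- Locations may be imprecise. Records assigned to villages or grid centres pick up mixed cover even for a forest specialist. Look for repeated or rounded coordinates, and refit with only those accurate to well under 1 km.
- The species may really use edges or mosaics, sheltering in woods and feeding outside them. A half-forested cell could hold one solid block or many fragments, so calculate edge density from an independent 10 to 30 m map such as ESA WorldCover. An edge effect that survives the bias correction supports this reading.
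- The forest variable may mislead. Heavily forested cells may be mostly upland or plantation, or so rare that the decline rests on a few points. Separate the forest types, add elevation, and see how much data lies above about 80% cover.
- If the layers are a consensus product such as EarthEnv, a middling score can mean either partial forest or source maps that disagree. Map each pixel's highest land class score beside suitability, and compare it at sightings and background points. Lower values at sightings could reflect real mosaics, vegetation that fits no class or misclassification, so check those cells against finer imagery before inferring edge use. Diversity indices from the same layers cannot settle it, because disagreement raises them too. Skip this for validated fractional cover.

The quickest first check is to plot the species' share of all comparable records against bands of forest cover. If the hump disappears, recording effort is the likely cause.

The decisive follow-up is a standardised survey across low, medium and high cover, including forest interiors, with perhaps 20 sites in each and repeat visits to estimate detection. Until then, report that sightings are most associated with intermediate mapped forest values, and avoid concluding that opening up continuous forest would benefit the species.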